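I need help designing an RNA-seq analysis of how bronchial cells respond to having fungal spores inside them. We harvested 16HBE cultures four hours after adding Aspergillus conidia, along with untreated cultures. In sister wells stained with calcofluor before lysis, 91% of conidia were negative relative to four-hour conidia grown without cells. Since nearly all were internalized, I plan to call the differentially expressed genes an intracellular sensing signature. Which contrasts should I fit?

Fit exposed against untreated, accounting for experimental batch, but call the result a response to exposure for now. The word "intracellular" depends entirely on your 91%, and real uptake this early could be close to zero. Bronchial cells can make conidia stain faintly without engulfing them, an effect that a cell-free reference misses even at the same age. Your genes might reflect surface contact or soluble signals.

Before interpreting them, recreate the harvest conditions, including serum, with prelabeled conidia. Fix at four hours and stain host membranes for 30 minutes with fluorescent wheat germ agglutinin at 5 µg/mL. Image complete confocal z-stacks, requiring full enclosure in orthogonal views to call a conidium internal. From 100–200 cell-associated conidia per well, in three wells from each of three independent experiments, calculate 100 × internal / (internal + surface-bound).

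The artifact is not well characterized across cell lines, so rely on your own counts. Also record how many host cells contain a conidium. If few do, your bulk RNA comes mostly from cells with nothing inside.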